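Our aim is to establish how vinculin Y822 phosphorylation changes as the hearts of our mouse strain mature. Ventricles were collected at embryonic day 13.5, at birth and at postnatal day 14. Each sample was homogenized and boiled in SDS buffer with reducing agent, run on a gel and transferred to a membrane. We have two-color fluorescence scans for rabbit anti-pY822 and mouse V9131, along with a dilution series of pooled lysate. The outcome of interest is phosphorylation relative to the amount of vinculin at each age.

Divide the pY822 band by the V9131 band in each lane, and compare that ratio across ages. This standard normalization suits these samples.

V9131 becomes a poor reference in fixed sections of developing heart, where it marks adhesions yet fails to label the punctate cytoplasmic pY822 pool. The suggested, unproven reason is that the protein's conformation conceals the epitope. Our material was boiled in SDS and separated on a gel, so vinculin from both locations is unfolded, freed from its partners and collected in one band. The total band is an appropriate denominator.

We will use the dilution series to confirm that both channels are within their linear ranges, then subtract local background from each band. Each lane's ratio will be divided by the mean newborn ratio on the same membrane. Independent biological samples will be plotted individually, with repeat lanes averaged beforehand.

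We expect a decline with age. Results will be reported as relative phosphorylation, since two antibodies with different affinities do not give an absolute percentage.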